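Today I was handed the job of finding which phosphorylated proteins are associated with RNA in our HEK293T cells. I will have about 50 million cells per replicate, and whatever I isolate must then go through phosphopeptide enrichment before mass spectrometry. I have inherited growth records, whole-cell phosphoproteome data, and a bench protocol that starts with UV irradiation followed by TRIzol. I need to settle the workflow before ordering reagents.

The second enrichment will discard most of my material, so protein yield from the first is what I must protect. UV probably crosslinks just a small fraction of bound protein. Even excellent RNA recovery would not reassure me, because a transcript needs only a few links to reach the interphase. Dilute formaldehyde brings through much more protein, so I will use that.

1. I will fix in 0.1% formaldehyde in PBS at room temperature for 10 minutes, then quench with 125 mM glycine for 5 minutes.
2. I will lyse each pellet in 1 mL TRIzol, add 200 µL chloroform, spin, and retain the interphase, making three separations altogether.
3. After methanol precipitation, I will resuspend in 100 µL of 100 mM triethylammonium bicarbonate, 1 mM MgCl₂ and 1% SDS, and heat for 20 minutes at 95 °C.
4. Once it cools, I will add 2 µg RNase A/T1 for two hours at 37 °C, and another 2 µg overnight.
5. I will separate again and precipitate the freed protein from the organic phase, ready for peptide preparation.

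Could the extra protein be junk? At this dose, abundant non-binders should stay out, but that rests on a handful of markers in this one cell line. I will first run equal fractions from formaldehyde, UV (400 mJ/cm²), no-crosslink and no-RNase preps on a blot. I want hnRNP C and SRSF1 to depend on RNase, with no actin or histone H3. That also gives me my own fold difference. I cannot assume stronger fixation would be as clean.

For analysis, I will drop glycoproteins, which reach the interphase unaided, and set cutoffs where true-positive rate minus false-positive rate peaks on reference lists. I will go easy on the no-crosslink ratio, since proteins with RNA recognition motifs can come through regardless. Finally, some hits may only be partners of binders, so those I care about get a UV test.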